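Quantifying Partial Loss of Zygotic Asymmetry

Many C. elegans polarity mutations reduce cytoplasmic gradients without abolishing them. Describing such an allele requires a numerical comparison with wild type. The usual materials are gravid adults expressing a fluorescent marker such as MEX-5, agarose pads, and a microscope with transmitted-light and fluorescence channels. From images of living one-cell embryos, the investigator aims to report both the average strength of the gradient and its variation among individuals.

The critical choice is the embryo's stage when compression begins. Mounting young zygotes and filming onward makes them establish polarity beneath a coverslip. Wild type usually withstands this, whereas a weakened system can yield variable results, so uniform mounting is an inadequate control.

Use embryos that polarized in utero. Dissect in M9, transfer immediately to a prepared 2% agarose pad, and time coverslip contact. Stage all genotypes promptly, before viewing fluorescence. An eligible zygote had already entered maternal pronuclear migration at contact and has not passed the measurement stage. The presence of two pronuclei alone is inadequate. Younger or uncertain specimens are excluded permanently.

Record the midplane at one landmark, such as nuclear envelope breakdown. From a wide axial stripe, compute (A − B)/(P − B), with A and P the means of fixed anterior and posterior windows and B the untagged-embryo background.

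The cutoff derives from experience with only one par-1 mutant. Plot ratios against mounting stage, and if the earliest mutants differ in level or scatter, adopt a later cutoff throughout and confirm it with new embryos.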